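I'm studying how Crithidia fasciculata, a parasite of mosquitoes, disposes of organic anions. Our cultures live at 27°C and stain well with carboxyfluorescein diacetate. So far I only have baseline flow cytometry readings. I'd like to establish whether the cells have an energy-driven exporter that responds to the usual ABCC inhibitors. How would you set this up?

Most people would add inhibitors at 27°C and take unchanged fluorescence to mean no exporter. In the related Trypanosoma cruzi, however, inhibition can be faint at that temperature and several times more apparent at 37°C, probably because control cells expel dye faster. That may not carry over to Crithidia, so pilot both temperatures.

First check survival with each treatment at 37°C, since your organism may tolerate heat poorly. Lower the warm arm's temperature if necessary.

Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, which are T. cruzi doses. Separately, pretreat with 40 mM azide for 60 minutes, keeping those cells and their controls in glucose-free PBS.

At each temperature, stain a million cells with 5 µM dye for 30 minutes and save some on ice to check loading. Wash, allow 30 minutes of efflux, then chill. Keep transport inhibitors present during both incubations. Gate at each matched control's 95th percentile and subtract its positive percentage.

Use whichever arm separates healthy cells best to detect transport, and use 27°C to describe it at insect temperature.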